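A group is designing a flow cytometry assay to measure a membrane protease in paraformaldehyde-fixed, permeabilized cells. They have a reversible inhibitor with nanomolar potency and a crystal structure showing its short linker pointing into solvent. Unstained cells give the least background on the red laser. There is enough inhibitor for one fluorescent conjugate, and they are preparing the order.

**1. Should low background settle the choice in favor of Alexa647?**

No. The dye rivals the inhibitor in size and can shift potency a hundredfold, even on an exposed linker. Choose for binding first.

**2. Which conjugate should they make?**

They should start with the sulfonated rhodamine Alexa488. That preference rests on narrow BACE1 evidence, so they must measure its potency beside the parent inhibitor.

**3. Would bright live cells validate it?**

No. A weakened probe can stain live overexpressing cells yet fail after fixation. They need fixed-cell signal that excess unlabeled inhibitor abolishes.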